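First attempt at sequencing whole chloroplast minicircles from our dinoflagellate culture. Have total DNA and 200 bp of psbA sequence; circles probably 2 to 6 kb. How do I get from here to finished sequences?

Start with inverse PCR. Because the template is already circular, outward-facing primers in your 200 bp will amplify the rest of the psbA minicircle without digestion or ligation. Design two nested pairs of about 25 bases. Use 10 to 50 ng of total DNA, a long-range proofreading polymerase, 30 cycles and an extension long enough for 6 kb. If you get nothing, dilute the DNA tenfold against inhibitors, try an annealing gradient, then run the nested pair.

Send the product for nanopore amplicon sequencing, or clone it and primer walk. Keep any extra bands, as deleted variants are common. Close the circle with an inward-facing PCR spanning both primer sites, and check ambiguous homopolymers by Sanger.

With PrimeSTAR GXL, an inward-facing pair with 5′ ends about 130 bp apart can also give the whole circle, including internal copies of both primer sites, which saves the closing PCR. It may not carry over to your minicircles, so try it alongside and purify any long band. Tandem repeats give long products with either design, so neither proves circularity.

Other genes mostly sit on separate circles, which share a noncoding core that is usually species-specific. Recover a second circle, such as 23S rRNA, starting from conserved primers, and align the two noncoding regions to find that core. Outward primers there should amplify many circles at once for long-read sequencing.

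If you want the full set, or PCR fails, a few gigabases of Illumina reads from total DNA is a good alternative. Find contigs by chloroplast gene and core matches, and confirm each circle by PCR, since assemblers tangle the shared cores. Harvest older cultures if you can, as minicircle copy number can rise considerably when growth slows.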